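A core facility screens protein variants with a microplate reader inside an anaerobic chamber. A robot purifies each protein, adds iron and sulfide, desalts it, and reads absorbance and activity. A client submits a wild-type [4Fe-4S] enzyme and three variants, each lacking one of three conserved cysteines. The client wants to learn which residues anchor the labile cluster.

**1. What could this workflow miss?**

Reconstitution can refill a site lacking one ligand, giving almost normal absorbance and perhaps two-thirds of the activity. A real ligand could be scored as unimportant.

**2. Which reading should be added?**

Read the plate before adding iron and sulfide too. At both stages, divide each variant's blank-corrected A410/A280 by the wild type's, and look for a deficit that disappears.

**3. Which wells should be added?**

Include all doubles and the triple, the candidate negative control. Tolerance varies between enzymes, so check for stepwise loss in folded proteins.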